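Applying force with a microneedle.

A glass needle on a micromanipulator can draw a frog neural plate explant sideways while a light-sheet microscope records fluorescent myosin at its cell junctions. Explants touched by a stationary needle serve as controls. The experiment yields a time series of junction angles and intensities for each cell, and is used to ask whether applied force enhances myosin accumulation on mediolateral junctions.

Dragging tissue can rotate myosin-rich junctions towards the mediolateral axis, so a score tied to that axis may grow without recruitment. Instead, describe each cell's intensities by I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from mediolateral. Obtain A = √(a² + b²) before combining cells, then compare A and dA/dt between pulled and control explants. Treat misalignment, |½·atan2(b, a)|, as a distinct outcome. A change in this angle alone indicates rotation. Published findings on mechanical recruitment conflict, so examine both outcomes in your own preparation.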